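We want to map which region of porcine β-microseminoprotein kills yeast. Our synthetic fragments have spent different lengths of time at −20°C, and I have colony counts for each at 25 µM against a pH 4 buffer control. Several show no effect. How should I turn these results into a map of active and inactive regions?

Counts from stored fragments reflect their storage history as well as their sequence. β-Microseminoprotein peptides can stop killing even in acid, probably through bound trace calcium, so your map could omit an active region. Whether this affects your fragments needs testing.

Repeat the assay with each fragment premixed with 25 µM EDTA, including a known active peptide treated likewise. Run EDTA by itself to account for its toxicity, and score killing as 100 × (1 − mixture colonies / EDTA colonies). Map rescued fragments as active. Retry negatives at 50 µM EDTA with a matching control.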